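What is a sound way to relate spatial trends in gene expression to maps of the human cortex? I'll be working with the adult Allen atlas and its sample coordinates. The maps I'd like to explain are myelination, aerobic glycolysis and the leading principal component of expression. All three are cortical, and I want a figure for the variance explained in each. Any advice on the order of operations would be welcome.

Fit first and restrict second. Cortical targets make it tempting to discard other tissue, but doing so reshapes the gene weights, and in this atlas the resulting gradients explain all three of your maps less well.

Give partial least squares the samples from every brain structure, using expression as predictors and x, y and z as responses. Calculate expression scores on three components. Next, project just the cortical scores onto the surface, average scores and maps over identical parcels, and regress each map on the three gradients jointly. Make that whole-brain fit your default.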